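Tests that pass through the same fallible step can be unanimous and wrong. In herpes simplex infection, drugs against the viral polymerase and deletion of its gene all stop host transfer RNA from rising. Genome replication looks essential, yet isn't. The treatments possibly agree because each also depletes viral RNA.

In transgenic mice, a glowing reporter may keep a short stretch of the protein it replaces. An antibody recognising that stretch then marks every glowing cell, whether or not the right cells glow. In both fields, apparently separate results amount to one.

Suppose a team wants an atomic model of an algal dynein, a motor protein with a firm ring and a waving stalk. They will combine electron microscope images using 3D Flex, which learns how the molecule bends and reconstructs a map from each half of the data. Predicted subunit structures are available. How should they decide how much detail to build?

The customary measure is agreement between the two maps, but both are straightened by the same learned model. Like the virologist's treatments, they may agree through a common side effect, here probably overfitted noise. The team could mistake that for atomic detail. A peculiarity of this method is that masking away the surrounding solvent can remove the warning while leaving a convincing curve.

They should therefore make a conventional focused reconstruction with independently refined halves, and plot each method's agreement, the Fourier shell correlation, with no mask. A bump or plateau at fine resolution in the flexible version alone suggests overfitting. That map should then serve only for placing mobile parts such as the stalk, blurred well beyond the suspect detail. The complete model should be refined, with restraints, against the conventional map.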